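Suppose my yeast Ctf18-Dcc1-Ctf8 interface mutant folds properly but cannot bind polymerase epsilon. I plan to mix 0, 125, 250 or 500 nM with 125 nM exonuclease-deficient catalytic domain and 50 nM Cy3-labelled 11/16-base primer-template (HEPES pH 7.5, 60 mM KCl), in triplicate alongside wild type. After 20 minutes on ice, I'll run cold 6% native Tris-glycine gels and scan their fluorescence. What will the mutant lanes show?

The mutant lanes should all look essentially like the lane without module: a polymerase-DNA band at the same position and of about the same intensity, plus any free probe near the bottom. There should be no supershift at 125, 250 or 500 nM. With wild type, the polymerase-DNA band should progressively give way to a slower band containing polymerase, DNA and module.

The scan detects only species carrying Cy3 DNA. The catalytic domain is in 2.5-fold excess over the probe and should bind a good share of it, while its exonuclease deficiency keeps the primer intact. A module that cannot join this complex adds no mass to it and leaves its mobility unchanged.

The module does bind DNA weakly, so could it shift the probe on its own? To mimic a supershift, it would have to hold a substantial share of the DNA throughout electrophoresis. Here it reaches only 500 nM and competes with a polymerase built to grip primer-template junctions. The 11/16-base probe is also so short that bound polymerase leaves little DNA exposed. Weak complexes with the remaining free probe would tend to dissociate in the gel, giving at most a faint smear at the highest concentration, unlike a discrete band above the polymerase complex.

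Plotted as the fraction of lane fluorescence supershifted, your triplicates should give a rising curve for wild type and a flat line near zero for the mutant.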